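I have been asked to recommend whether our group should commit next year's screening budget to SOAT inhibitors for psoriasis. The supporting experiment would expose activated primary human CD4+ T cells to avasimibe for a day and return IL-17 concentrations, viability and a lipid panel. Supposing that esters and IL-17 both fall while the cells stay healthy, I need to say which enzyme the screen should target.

That result could send us screening against the wrong enzyme. In these cells avasimibe also suppresses glucosylceramide synthase (GCS), so I expect much less hexosylceramide in the plasma membrane, along with more ceramide. Healthy cells with fewer esters won't tell me which action changed IL-17.

What I need most is a way to inhibit each enzyme separately. I'll request vehicle, avasimibe, pactimibe and eliglustat on the same donors' cells, run together. Pactimibe blocks SOAT without detectably suppressing GCS here, and its dose must be non-toxic and match avasimibe's ester depletion. Eliglustat covers GCS selectively. I won't accept PDMP in its place, since its other actions would leave a match ambiguous. I also want both sphingolipids measured in plasma membrane fractions from every arm.

My recommendation will follow that comparison. If only eliglustat reproduces the IL-17 drop, I'll propose GCS as the target. If both controls do, I'll keep both enzymes as candidates. If only pactimibe does, and its sphingolipids stay at vehicle levels, I'll back the SOAT screen.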